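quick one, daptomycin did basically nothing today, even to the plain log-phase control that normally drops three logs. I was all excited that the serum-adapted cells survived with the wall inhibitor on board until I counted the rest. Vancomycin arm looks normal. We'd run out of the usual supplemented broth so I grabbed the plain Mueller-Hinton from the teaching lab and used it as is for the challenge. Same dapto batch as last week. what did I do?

You almost certainly left out the calcium. Daptomycin needs it to insert into the membrane and is tested at 50 mg/L Ca2+, whereas plain Mueller-Hinton usually has far less. Even standard cation-adjusted broth has only 20 to 25 mg/L. Vancomycin doesn't need calcium, which explains why that arm looked normal.

Dissolve 3.68 g of calcium chloride dihydrate in water to 100 mL and filter sterilise, giving 10 mg/mL Ca2+. Each 1 mL per litre adds 10 mg/L, so you need up to 5 mL per litre for plain broth, or 2.5 to 3 mL for cation-adjusted. Check the lot's certificate and subtract what is already there. Add it after autoclaving and cooling to avoid precipitation, and bring magnesium to 10 to 12.5 mg/L to match your usual medium.

Before repeating everything, run just the log-phase control with the same daptomycin in teaching lab broth with and without added calcium, plus a drug-free tube. Plate at zero and your usual endpoint. If the three-log kill returns with calcium, you have your answer. If it doesn't, make fresh daptomycin and recheck the dilution, since solutions lose activity with storage and repeated thawing. Then check the starting counts, because a heavy inoculum also blunts killing. An MIC with S. aureus ATCC 29213 should come out at 0.12 to 1 mg/L if drug and broth are both right.

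Unfortunately, today's survival of the serum-adapted cells tells you nothing either way, because the drug wasn't killing anything. The idea is still worth testing, so repeat with adapted and unadapted cells, each with and without the wall inhibitor, in one batch of supplemented broth. Wash them all the same way before the challenge, since carried-over serum both binds daptomycin and brings in calcium.

If they still survive with the inhibitor, measure the polymer it targets against broth-grown and serum-only cells, because broth potency doesn't guarantee a block in serum. For S. aureus wall teichoic acid, targocil can let it build up even far above the MIC, so try the first-step (TarO) inhibitors tarocin A1 and tunicamycin separately, confirming the block in your strain.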